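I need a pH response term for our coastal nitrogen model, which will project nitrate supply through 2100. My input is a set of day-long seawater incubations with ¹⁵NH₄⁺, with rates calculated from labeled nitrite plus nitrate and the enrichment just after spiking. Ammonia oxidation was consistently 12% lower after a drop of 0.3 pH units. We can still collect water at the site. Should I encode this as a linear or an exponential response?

Neither is justified until you know that oxidation changed. Regenerated ammonium dilutes the tracer, and if acidified bottles averaged 12% less enrichment, you would obtain your result with no change in oxidation, however consistent the replicates. Your model would then carry that artifact through to 2100.

First, repeat both treatments, measuring ammonium's ¹⁵N fraction at about four times, including zero. Recalculate each rate as the labeled product slope divided by the time-averaged fraction.

For an independent estimate, run matching bottles with the label in nitrite instead, keeping ammonium and nitrite additions equal across sets. If f is nitrite's average ¹⁵N fraction during Δt, nitrite oxidation is N = Δ[¹⁵NO₃⁻]/(fΔt), and ammonia oxidation is Δ[¹⁴NO₂⁻]/Δt + (1 − f)N. Check that label is conserved between nitrite and nitrate.

Fit only an effect that survives, adding more pH levels to determine its shape. Meanwhile, run the model with no response and with the 12% decline as an unverified scenario. Don't borrow a correction factor, because the evidence is too thin to support a general one.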